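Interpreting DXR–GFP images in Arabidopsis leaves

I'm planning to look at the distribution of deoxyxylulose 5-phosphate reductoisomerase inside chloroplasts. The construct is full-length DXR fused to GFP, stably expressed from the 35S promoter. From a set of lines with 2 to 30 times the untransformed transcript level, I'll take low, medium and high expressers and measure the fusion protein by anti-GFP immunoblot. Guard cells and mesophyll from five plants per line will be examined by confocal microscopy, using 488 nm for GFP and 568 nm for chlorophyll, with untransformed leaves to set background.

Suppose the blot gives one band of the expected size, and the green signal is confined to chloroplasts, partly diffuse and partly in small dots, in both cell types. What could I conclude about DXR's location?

I'll take the compartment first. Free GFP could mislead me, but one band of the expected size argues that the fluorescence belongs to intact fusion. Untransformed leaves account for autofluorescence, and the absence of cytosolic signal suggests that import is keeping up with synthesis.

Could the dots just be what happens when a chloroplast is overloaded with any GFP fusion? Stroma already holds roughly a few hundred milligrams of protein per millilitre. If native DXR is around a micromolar, as a rough guess, thirty times that in a fusion of about 75 kDa adds only about 2 mg/ml. That is around one percent of the total, and GFP itself ordinarily stays diffuse in stroma. General overloading is therefore an unlikely explanation.

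A dose effect particular to this protein is harder to dismiss. Thirtyfold is trivial for the stroma but could be large for DXR's own binding partners or turnover. DXR is also a dimer, and ordinary GFP self-associates weakly, at roughly 100 µM, so the tag could encourage clustering in the highest lines. In a line with twice the normal transcript, I would expect the fusion to be much nearer native abundance and these effects to be far weaker. Dots persisting there would be informative, although an anti-GFP blot only ranks my lines and cannot compare them with native DXR.

I would conclude that DXR is targeted to chloroplasts in both guard cells and mesophyll, with the fusion showing a diffuse, probably stromal pool and small local concentrations. If the dots appear in the low expressers too, they probably reflect a property of DXR, whereas dots confined to higher expressers would indicate dose-dependent accumulation. Saying that native DXR forms them would take anti-DXR immunolocalization in untransformed leaves, and these images alone would not identify what the dots are.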